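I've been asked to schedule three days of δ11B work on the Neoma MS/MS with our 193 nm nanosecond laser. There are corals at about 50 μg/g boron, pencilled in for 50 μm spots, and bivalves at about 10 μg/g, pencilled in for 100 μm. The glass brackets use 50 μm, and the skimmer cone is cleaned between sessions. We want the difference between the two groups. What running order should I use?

Cone deposits building up over three days would be the obvious concern, but the cleaning takes care of that. What bothers me is that only one group is measured the way the standard is. Normalising removes an error common to both sides of a ratio, so the other group keeps whatever error its own treatment adds. Since that treatment follows group identity, no amount of shuffling will separate it from the difference I'm after.

The bivalves are that other group, with four times the glass's beam area. From older instruments I'd have guessed that they would read low, but on this one an oversized sample beam pushes δ11B up. Wider beams may make coarser aerosol, though that is untested. I would be shifting the bivalves upward relative to the corals and calling it biology. I can't borrow a correction either, as the slope depends on the material.

So the settings come before the timetable. I'll try the lowest-boron bivalve at 80 μm, 4.5 J/cm² and 12 Hz, looking for about 40 mV of 11B on the 10^11 Ω amplifiers. Whatever diameter it needs, the corals and glass get too, with no adjustment for ablation speed, because equal size works better here than equal mass. The first morning goes to checking secondary standards that span both textures and B/Ca ratios. After that I'll interleave corals and bivalves each day, between glass brackets at that same diameter.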